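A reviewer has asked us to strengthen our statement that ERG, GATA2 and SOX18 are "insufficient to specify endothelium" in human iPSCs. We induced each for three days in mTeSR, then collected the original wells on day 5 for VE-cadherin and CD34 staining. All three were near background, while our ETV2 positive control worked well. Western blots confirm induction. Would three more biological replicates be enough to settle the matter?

More replicates would only establish that these factors fail in unpassaged mTeSR cultures. Your control cannot close that gap, because ETV2 works well under exactly those conditions. Even ETV2 ranges from around a third converted in LaSR basal to upwards of nine-tenths in plain DMEM/F12. SOX17, meanwhile, can sit near background yet approach half VE-cadherin-positive after nothing more than low-density replating.

Spend the revision on a grid of those three media against two handling schemes, with growth factor additions matched throughout. In one scheme, leave the cells where they are. In the other, detach them with Accutase on day 2 and plate 18,000 cells/cm² on laminin-511 fragment, in doxycycline plus 5 µM Y-27632. Give each condition an uninduced control, and report VE-cadherin, CD34 and CD31 one by one.

Your candidates may still fail, since what is known about replating comes mostly from one SOX17 line. If they do, vary the density and extend induction to four and five days. Should they remain negative with expression confirmed, keep your statement and list the conditions it covers.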